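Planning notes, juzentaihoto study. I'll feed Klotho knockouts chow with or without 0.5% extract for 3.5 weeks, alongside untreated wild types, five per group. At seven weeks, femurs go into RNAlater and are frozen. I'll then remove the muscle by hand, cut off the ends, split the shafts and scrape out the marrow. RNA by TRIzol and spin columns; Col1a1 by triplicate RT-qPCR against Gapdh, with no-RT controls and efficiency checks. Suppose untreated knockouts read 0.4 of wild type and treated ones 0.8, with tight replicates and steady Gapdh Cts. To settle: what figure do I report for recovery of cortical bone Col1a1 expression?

If this figure turned out wrong despite clean controls, I would look first at what tissue went into the tube. Marrow and muscle contribute Gapdh but little Col1a1, while scraping can remove collagen-producing osteoblasts from the bone surface. Steady Gapdh Cts would reveal neither effect, and small, thin knockout femurs are harder to clean uniformly.

For that to create the whole treatment effect, though, the bone-cell share of the RNA would have to be about twice as high in treated as in untreated knockouts, consistently across animals. Those groups share a genotype and a dissection, and you are removing the ends, opening the shafts and clearing the marrow directly. Uneven cleaning would more likely produce scatter between mice than a tidy twofold shift. It could move the wild-type comparison somewhat, so use the same anatomical landmarks and scraping endpoint throughout.

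The other candidate is slow RNAlater penetration into intact bone, which could allow some degradation before freezing. To mislead you, that would need to affect Col1a1 much more than Gapdh, and differently between groups. Mouse cortex is thin, the handling is shared, and short amplicons tolerate moderate damage. With steady Gapdh at equal RNA input, this is an unlikely explanation too.

I would therefore report that treatment recovered about 67% of the deficit in cortical Col1a1 expression, calculated as (0.8 − 0.4)/(1.0 − 0.4). Give the underlying values alongside it: Gapdh-normalized mRNA rose from 40% to 80% of wild type, a twofold increase over untreated knockouts. The 80% is the level reached, while two-thirds is the share of the loss restored. Calculate the interval from the five animals per group, carrying through the uncertainty in all three means.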